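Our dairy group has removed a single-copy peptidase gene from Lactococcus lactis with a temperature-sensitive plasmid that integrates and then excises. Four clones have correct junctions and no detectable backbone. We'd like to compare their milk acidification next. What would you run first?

Junction bands come from the native locus and backbone bands from the vector, so neither reports a gene copy acquired elsewhere. Such copies can arise during B. subtilis deletions, though evidence is sparse and may not extend to Lactococcus.

Check cheaply with two primers wholly within the removed sequence and specific to this peptidase. Include parental DNA, a no-template reaction and an unrelated locus from each clone. Take clones into milk only when the internal product is missing and the controls work. Restreak any positives, extract fresh DNA and abandon those that amplify again.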